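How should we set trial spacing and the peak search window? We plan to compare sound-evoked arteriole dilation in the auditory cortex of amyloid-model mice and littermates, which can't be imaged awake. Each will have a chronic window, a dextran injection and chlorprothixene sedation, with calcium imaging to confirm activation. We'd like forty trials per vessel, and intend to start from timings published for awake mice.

Those settings describe a waveform, and you're taking it from animals in a different drug state from yours. Whatever keeps an animal still can shift a response or remove it, even when another sign of activation survives. A peak-finding routine will return a maximum regardless. In your case it could be picking noise in both genotypes, with the calcium signal reassuring you, and a real vascular deficit would go unseen.

Settle the drug before the timings. Chlorprothixene can reduce arteriolar dilation to almost nothing while wide-field neuronal responses seem normal. The evidence is narrow and other labs' results are mixed, so check in your own mice, including the disease model.

Leave out chlorprothixene altogether, induce briefly, and hold both groups at about 1% isoflurane. This preserves or enlarges dilation but delays it, so awake timings may miss the peak. Avoid going above about 1.5%, where responses are reported to diminish. After resting diameter stabilises, record long pilot traces with 2 seconds of 80 dB white noise, and make sure that littermates dilate clearly beyond silent-trial fluctuations. Then choose a window covering the peak in both genotypes, and space trials so that diameter returns fully to baseline.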